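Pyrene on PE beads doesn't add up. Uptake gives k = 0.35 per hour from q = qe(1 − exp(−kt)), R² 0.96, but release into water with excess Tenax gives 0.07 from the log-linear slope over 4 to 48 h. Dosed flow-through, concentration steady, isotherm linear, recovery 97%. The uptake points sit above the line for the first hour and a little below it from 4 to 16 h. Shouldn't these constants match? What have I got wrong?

They should match only if the beads behave as one well-mixed compartment, and your residuals say they don't. Running ahead early and lagging later is typical of diffusion into the polymer, so the model is the likely mistake. Your uptake fit is dominated by the fast filling of the outer layers, while the 4 to 48 h release slope sees the slow tail. Forcing one exponential through zero can inflate k severalfold despite a high R², so trust 0.07 more.

Refit with q = qe − (qe − q0)exp(−kt), leaving q0 free to absorb the early uptake and omitting (0,0), which would bring the bias back. I'd expect k to fall towards 0.07, though this fit is only good to about twofold. For uniform spheres, the tail has a rate constant of π²D/r². A spread of bead sizes, or a fitted qe below the true equilibrium value, would widen your gap.

You can check the cause without new experiments. Plot fractional uptake and fraction released against the square root of time, taking qe from the isotherm. If they overlay, the process is reversible and nothing is wrong with the measurements. Fit both to Crank's sphere solution with one D and your measured size distribution, and report D if the early misfit disappears.

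If release still lags, check that the beads were fully loaded, since otherwise pyrene keeps moving inward during release. Then repeat with faster mixing and fresh Tenax at each sampling to test for resistance on the water side. Two narrow sieve fractions make a good final test, because diffusion control makes the rate scale with 1/r².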